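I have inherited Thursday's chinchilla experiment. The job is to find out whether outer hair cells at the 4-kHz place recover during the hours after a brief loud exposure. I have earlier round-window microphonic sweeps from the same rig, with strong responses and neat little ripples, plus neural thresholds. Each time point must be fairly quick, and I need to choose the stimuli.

These voltages arise as summed hair cell currents, which largely cancel at the probe's traveling-wave peak. Suppressing that peak with a neighboring tone would isolate a signal about 18 dB below the whole microphonic (CM), despite those ripples. More basal currents add, so suppressing an octave above the probe should leave me only about 8 dB down, needing a tenth as much averaging. That reading belongs to the suppressor's place. I'll therefore pilot a 4-kHz suppressor with a 1.9-kHz probe and track the complex difference CM(probe) − CM(probe + suppressor) at 1.9 kHz.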